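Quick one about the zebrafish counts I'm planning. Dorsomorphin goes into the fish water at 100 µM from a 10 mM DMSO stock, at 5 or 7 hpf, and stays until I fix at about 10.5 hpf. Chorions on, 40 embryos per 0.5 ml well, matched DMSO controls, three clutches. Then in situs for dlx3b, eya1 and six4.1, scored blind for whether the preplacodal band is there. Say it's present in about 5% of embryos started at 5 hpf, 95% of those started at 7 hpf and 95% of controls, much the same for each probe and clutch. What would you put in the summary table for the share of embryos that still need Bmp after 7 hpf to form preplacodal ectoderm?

Let's start with what the stain reports: preplacodal transcripts at 10.5 hpf. Three markers agreeing on a band make it unlikely that we're scoring some other tissue. If embryos still needed Bmp after 7 hpf and the drug blocked it, we'd see bands disappear in that group, as they do with the 5 hpf start.

Could residual signalling hide that need? We'd need a block that is slow or weak enough to rescue virtually every embryo treated at 7 hpf. Yet the same dose, through the same chorions and at the same crowding, removes the band in nearly all embryos treated two hours earlier. We have little reason to expect access to collapse in that interval, and the later group still gets three and a half hours of exposure. A marginal block would more likely give intermediate losses or differences between clutches. The pattern also fits the biology, since early Bmp establishes competence, while later preplacodal specification favours Bmp attenuation. Uptake lag could shift the boundary a little, and phospho-Smad1/5 staining would refine that timing.

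Could the early loss simply be toxicity? We have matched the 1% DMSO, and embryos sitting in the drug for most of the same period express all three markers normally, so general suppression of transcription is unlikely.

We'd therefore enter approximately 0%, with 95% band-positive in both the 7 hpf group and controls. The 5% lacking a band is background. We'd label it as no detectable requirement after about 7 hpf for band formation, assayed with dorsomorphin.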